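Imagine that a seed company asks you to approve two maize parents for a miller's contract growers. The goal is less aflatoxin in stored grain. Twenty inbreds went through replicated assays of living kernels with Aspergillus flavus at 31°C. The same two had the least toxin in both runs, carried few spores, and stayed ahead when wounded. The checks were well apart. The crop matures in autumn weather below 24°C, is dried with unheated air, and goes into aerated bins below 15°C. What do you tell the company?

Approve the two parents and let the crossing begin. They have repeatable low toxin values, the checks show that the assay could distinguish resistance, and sporulation and damage have each been examined.

When would I ask you to wait? I would do so if this grain faced a hot harvest or a hot store. A living kernel can lose its resistance at about 35°C, where the fungus is still quite capable of making aflatoxin. We don't know how widespread that weakness is, so for those destinations you would compare finalists at 31°C and 35°C before committing yourself.

But follow this crop from the field to the bin. It ripens in mild weather, dries without added heat, and stays below 15°C afterwards. At no point does the mature grain meet the heat that causes the trouble. An extra hot assay would spend seed and time on conditions these growers do not have.

So report the usual comparison of log toxin means, with its uncertainty, and recommend the two inbreds for this production system. Describe the finding as mature-kernel resistance, since protection before harvest still has to be shown in the field.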